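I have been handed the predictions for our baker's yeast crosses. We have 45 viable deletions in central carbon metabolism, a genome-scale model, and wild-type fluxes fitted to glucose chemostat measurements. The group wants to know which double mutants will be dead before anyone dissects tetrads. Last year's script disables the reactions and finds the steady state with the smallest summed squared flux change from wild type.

That sum worries me. Multiplying a reaction's coefficients by ten leaves its chemistry intact but divides its flux by ten and its squared penalty by a hundred. Equivalent models could therefore disagree about which pairs die.

I need metabolite turnover, where that factor cancels. After splitting reversible reactions into nonnegative directions, I'll define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ from coefficients S and fluxes v. I'll minimize Σₘ|tₘ(v) − tₘ(wild type)| over intracellular metabolites under steady state, bounds and deletions, then read biomass flux. Rescaling a few reactions, with bounds and reference adjusted, should leave growth unchanged.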